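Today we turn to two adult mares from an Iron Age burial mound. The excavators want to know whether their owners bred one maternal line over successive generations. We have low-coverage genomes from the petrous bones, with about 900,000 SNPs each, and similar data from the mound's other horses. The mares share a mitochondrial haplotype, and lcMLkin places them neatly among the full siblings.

Two adult females with matching mitochondria could also be dam and daughter. Even with plentiful SNPs, lcMLkin can overestimate k0, the fraction of the genome sharing nothing by descent, and cluster parent and offspring with siblings. How often is unknown, so always look along the chromosomes before assigning generations. Plot pseudo-haploid mismatch rates in broad windows. If unrelated horses average b, dam and daughter stay near 0.75b, while sisters move among b, 0.75b and 0.5b. Where imputation is reliable, check shared segments too. They cover nearly everything in dam and daughter, but about three quarters in sisters.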